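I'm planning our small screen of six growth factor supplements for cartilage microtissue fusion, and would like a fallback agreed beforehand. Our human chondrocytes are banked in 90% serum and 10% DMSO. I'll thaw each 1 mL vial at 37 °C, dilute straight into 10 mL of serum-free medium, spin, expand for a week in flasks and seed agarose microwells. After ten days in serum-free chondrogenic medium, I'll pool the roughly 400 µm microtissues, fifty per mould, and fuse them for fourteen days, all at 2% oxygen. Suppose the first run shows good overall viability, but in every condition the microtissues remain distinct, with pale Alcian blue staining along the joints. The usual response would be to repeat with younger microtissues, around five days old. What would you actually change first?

Distinct microtissues with pale joints suggest that matrix was made within each unit but little was laid down between them. Ten days is long enough to form a collagenous surface that restrains cell movement, so age is a plausible cause, provided that nothing shared by all conditions explains the result better.

The thaw is a weak candidate. Dilution leaves about 0.9% DMSO and 8% serum, mostly removed by the spin, and any osmotic injury would show as poor recovery more than two weeks before fusion begins. Dedifferentiation after a week of expansion, or an inadequate basal medium, should weaken staining throughout the microtissues rather than selectively at their boundaries.

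Oxygen deserves more attention. Fifty 400 µm spheres contain about 1.7 mm³ of tissue, equivalent to a solid ball of radius 0.74 mm. At 2% oxygen, the medium holds roughly 20 µM. Assuming a diffusivity of 1.5 × 10⁻⁵ cm²/s and 10⁸ cells per mL, the centre would run out at a consumption of about 12 fmol per cell per hour. Expanded chondrocytes could reach that, and the overlying medium and mould would lower the threshold further. Good viability does not exclude this, because these cells survive well on glycolysis. However, a supply limit should produce a pale centre, including the interiors of central microtissues, with better union near the exposed surface. The described pattern follows the joints instead, which favours a surface barrier and gives little reason to change oxygen or construct size first.

The fallback should therefore be the usual one: repeat with five-day microtissues, keeping the other settings unchanged. Include one ten-day arm from the same cell batch so that any improvement can be attributed to age. Confidence is fairly high that this is the best first change, and moderate that it will give seamless fusion.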